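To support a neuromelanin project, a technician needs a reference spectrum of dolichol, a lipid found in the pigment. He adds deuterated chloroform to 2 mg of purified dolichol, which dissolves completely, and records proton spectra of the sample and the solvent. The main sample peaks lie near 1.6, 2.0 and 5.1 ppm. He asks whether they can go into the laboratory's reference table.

Peak area follows the number of dissolved protons. For an impurity and a main component, the area ratio is therefore R = R₀ × f(impurity)/f(main), where R₀ is their proton ratio in the starting material and f is the fraction dissolved.

For neuromelanin, f(main) is around 0.05, so a freely soluble impurity is magnified about twentyfold. That is why its peaks need checking by successive extractions and diffusion.

Here everything dissolved, so both fractions equal one and R = R₀. Nothing is magnified. The technician can simply discount the blank's peaks and tabulate the main signals as dolichol.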